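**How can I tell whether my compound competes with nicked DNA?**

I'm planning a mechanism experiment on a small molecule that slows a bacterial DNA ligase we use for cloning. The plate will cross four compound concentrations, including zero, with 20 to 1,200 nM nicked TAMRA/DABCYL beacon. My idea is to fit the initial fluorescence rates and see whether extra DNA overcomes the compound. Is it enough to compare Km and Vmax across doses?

**Best answer:** A quick fit of that whole plate could assign the wrong mechanism. Your test leans on the high-DNA wells, and beacon assays can show delayed fluorescence and falling rates from roughly 300 nM even when gel assays show no substrate inhibition. Including such wells lowers Km and Vmax, the very numbers you are comparing.

Experience of this is narrow, so test your own reagents first. Without compound, read 100, 225, 300, 600 and 1,200 nM every 5 seconds, next to enzyme-free nicked and sealed standards. Linear standards and no lag or downturn let you keep your layout.

Anything else calls for a urea gel with quencher-free substrate. Calculate early product as fraction ligated × substrate concentration. If gel rates fall too, consider real substrate inhibition. If they hold, fit every dose only below the affected beacon concentrations, with no substrate-inhibition term.

Competition predicts a rising apparent Km with unchanged Vmax. If the compound pushes Km toward your cutoff, Vmax becomes an extrapolation, so try gel time courses at higher DNA concentrations to see whether the rate recovers.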